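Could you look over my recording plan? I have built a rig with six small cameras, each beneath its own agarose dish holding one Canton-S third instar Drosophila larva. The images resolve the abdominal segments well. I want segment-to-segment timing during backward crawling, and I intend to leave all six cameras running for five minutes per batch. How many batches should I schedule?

Extra batches will mostly add forward crawling, since spontaneous reversals are scarce and seldom outlast two waves. Before loading each larva, knot a single strand teased from dental floss around its thorax, indenting the body without cutting it. Trim the ends and keep it on while recording. Unlike a prod, this stimulus persists, and it evokes 3–10 backward waves per bout. Analyze straight bouts containing at least three, and describe them as constriction-induced. The yield per animal is uncertain, so use your first batch to adjust tightness and decide how many more you need.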